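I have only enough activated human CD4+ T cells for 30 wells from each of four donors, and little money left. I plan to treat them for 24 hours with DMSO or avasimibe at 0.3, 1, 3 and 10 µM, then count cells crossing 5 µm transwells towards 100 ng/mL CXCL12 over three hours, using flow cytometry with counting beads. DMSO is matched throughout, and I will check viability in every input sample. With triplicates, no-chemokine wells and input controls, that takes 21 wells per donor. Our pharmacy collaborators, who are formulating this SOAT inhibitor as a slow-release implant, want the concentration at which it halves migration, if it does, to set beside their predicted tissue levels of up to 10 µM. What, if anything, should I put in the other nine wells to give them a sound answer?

Your doses already reach the highest predicted tissue level, so going above 10 µM would add little. An intermediate dose might sharpen the curve, but I expect differences between four donors to limit your precision more than the spacing does.

Activated CD4+ cells vary in CXCR4 expression and motility, so a drug that killed the best migrators could appear to inhibit movement. However, your viability checks should reveal substantial killing, and expressing migration against each treatment's live input accounts for differences in cell number. I wouldn't spend more wells there, or on solvent effects, since DMSO is matched.

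I am more concerned about how much drug reaches the cells. Avasimibe is very lipophilic, so some will sit on albumin and lipoproteins, some may stick to plastic, and only the remainder will be free to act. You haven't mentioned your medium, but ordinary culture medium with 10% serum contains considerably less albumin than most tissue fluid. A nominal 3 µM in your plate could therefore deliver more active drug than 10 µM around the implant. All four donors could agree beautifully, and your collaborators could still conclude that the implant releases enough when it doesn't.

I am fairly sure binding will matter, though I can't tell you by how much. Nine wells won't give you a second precise curve, but they can show whether inhibition persists at the top of the predicted range when there is more protein about. If it disappears, your halving concentration should not be set directly beside a total tissue level. If neither medium gives a halving, you can report that it was not reached by 10 µM.

So use the nine wells for DMSO, 3 µM and 10 µM in medium supplemented with human albumin to suit the target tissue, roughly 20 mg/mL if your collaborators have no better figure. Give each condition two CXCL12 wells and one input control. Keep each condition's drug and protein levels constant through pretreatment and in both chambers, since an implant gives continuous exposure. Then report the result as a nominal concentration in the stated medium, asking whether their 10 µM means free or total drug before anyone compares the two.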